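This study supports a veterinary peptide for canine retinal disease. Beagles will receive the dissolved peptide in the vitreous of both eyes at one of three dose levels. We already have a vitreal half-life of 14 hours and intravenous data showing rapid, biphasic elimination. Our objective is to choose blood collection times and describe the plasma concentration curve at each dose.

**Rationale.** Vitreal decay measures departure from the vitreous. Treating it as arrival in blood can predict a peak many hours early and roughly twice too high.

**Design.** We will simulate both direct transfer and passage through a transit compartment, B. With vitreal amount A starting at the total for both eyes, dA/dt = −k1·A and dB/dt = k1·A − k2·B. The two-compartment systemic model will receive either k1·A or k2·B. Simulations will set k2 to k1/3, k1 and 3·k1. Blood will be drawn at 0.5, 1, 2, 4, 8, 14, 20, 28, 36, 42, 60 and 84 hours.

**Estimation.** We will fix k1 at 0.0495 per hour and take the systemic parameters from the intravenous data, using proportional weighting for rates. After confirming dose proportionality, we will fit one k2 to all post-injection plasma data.

**Model choice.** Evidence for transit is limited and differs between laboratories, so the analyst must check both models against the rise, peak and tail. Total area cannot separate them. If k2 greatly exceeds k1, we will report direct transfer.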